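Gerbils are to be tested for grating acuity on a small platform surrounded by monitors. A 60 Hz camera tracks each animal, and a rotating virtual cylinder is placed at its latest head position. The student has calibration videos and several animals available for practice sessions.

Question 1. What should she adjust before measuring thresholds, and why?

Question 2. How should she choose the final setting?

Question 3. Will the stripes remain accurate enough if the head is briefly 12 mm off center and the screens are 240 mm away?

Answer 1. She should deliberately slow the cylinder's recentering, starting with the mean of the last 40 head positions. A sudden shift widens the stripes on one side, which can resemble an approaching threat. If the gerbil jumps, the cylinder jumps after it and may frighten it again, interrupting the following response and possibly lowering apparent acuity. Stripe rotation and the head angles she scores should bypass the average.

Answer 2. She needs live gerbils, because videos cannot be frightened. She should record head and center positions, search for alternating shifts and jerks, and widen the window in small steps until those bouts end. She should then hold it constant across groups. Removing tracker noise is too weak a criterion. The effect has been described only qualitatively, in mice, so these sessions also show whether gerbils share it.

Answer 3. For most purposes they will. The error is at most roughly offset divided by screen distance, here 12/240, or 5%. It fades once the animal stays put and the center catches up.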